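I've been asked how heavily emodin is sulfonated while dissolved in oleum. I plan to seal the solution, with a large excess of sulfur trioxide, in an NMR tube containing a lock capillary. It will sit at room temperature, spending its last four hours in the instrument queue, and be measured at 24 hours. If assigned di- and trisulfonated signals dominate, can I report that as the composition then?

A queue gives an unstabilised sample time to become something else. Refrigerated urokinase precursor, for instance, gains enzyme activity, probably by cutting itself. Emodin has its own version: after workup, about three hours in acetonitrile/hexane removes every extra sulfonic acid group, presumably by hydrolysis, so that one monosulfonic acid can be purified.

But that reversal needs the excess sulfur trioxide gone, and my sealed tube retains it, leaving no free water. Time in the queue is simply part of the 24-hour reaction I want to observe.

So yes, I can report it. I'll divide each resolved integral by its proton count, normalise, and give the mole fractions in oleum at 24 hours.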